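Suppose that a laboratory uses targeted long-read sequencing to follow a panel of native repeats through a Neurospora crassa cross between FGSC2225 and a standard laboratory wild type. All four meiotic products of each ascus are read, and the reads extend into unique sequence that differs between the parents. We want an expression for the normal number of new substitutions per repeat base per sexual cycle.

One would first divide all mutations by all bases surveyed. Consider, however, where the mutations arise. Repeat-induced point mutation (RIP) works in each haploid nucleus before fusion, so each parent has its own rate, r. With n asci, L repeat bases and a fraction d of simulated mutations recovered, that parent's expected count is m = nLdr, counting each 2:2 event once.

Pooling therefore estimates (L₁d₁r₁ + L₂d₂r₂)/(L₁d₁ + L₂d₂), which becomes (r₁ + r₂)/2 when both genomes are surveyed equally.

FGSC2225, or Mauriceville, is a natural rid mutant with little RIP, even beside a proficient partner. Thus r₂ is near zero, and the pooled value falls to about r₁/2 although the reads still show plentiful RIP.

Instead, assign mutations by flanking polymorphisms and calculate r = m/(nLd) for each parent. Check each for intact rid and for strand-clustered C-to-T or G-to-A changes. Average only if both are proficient, and otherwise report the deficient rate apart. Measure r₂ yourself, since the evidence is limited and some activity may remain. A typical r₁ requires several crosses.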